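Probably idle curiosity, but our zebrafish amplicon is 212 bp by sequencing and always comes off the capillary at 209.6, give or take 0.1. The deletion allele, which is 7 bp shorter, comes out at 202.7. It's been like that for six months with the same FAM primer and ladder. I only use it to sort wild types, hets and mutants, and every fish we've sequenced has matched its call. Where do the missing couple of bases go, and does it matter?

The bases are all there, and it doesn't matter for your genotyping. A capillary reports how fast your fragment migrates relative to the ladder, and an apparent size a few bases off is normal, for two main reasons:

1. Your amplicon and the ladder have different sequences, and base composition affects mobility even when the DNA is denatured.
2. FAM and the ladder's dye affect migration differently.

What counts is the spacing and reproducibility. Your alleles are 6.9 apart for a 7 bp deletion, they hold to 0.1, and sequencing confirms the calls. Keep your bins centred on 209.6 and 202.7, with about 0.5 either side.

Put both the true and observed sizes in the protocol so nobody later mistakes the offset for a 2 bp deletion. If you change the dye, ladder, polymer, polymerase or instrument, run a known het and recentre the bins.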